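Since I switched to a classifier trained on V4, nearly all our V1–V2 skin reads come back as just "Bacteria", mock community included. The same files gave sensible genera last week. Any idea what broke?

The classifier is almost certainly the problem. V1–V2 and V4 don't overlap, so a V4 model has nothing to recognise in your reads. Your data should be fine.

1. Rerun the mock with last week's classifier. If the genera return, you have confirmed it and can keep using that one.
2. If you wanted a newer database, use a full-length classifier, or train one on references trimmed to your V1–V2 primers. Many references lack the 27F site, so check that primer extraction hasn't discarded key skin taxa.
3. If the old classifier now fails too, check whether read orientation or trimming changed, and BLAST a few ASVs.

Don't lower the confidence threshold, which would only produce wrong names. You need only repeat taxonomy assignment and any steps that used it.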